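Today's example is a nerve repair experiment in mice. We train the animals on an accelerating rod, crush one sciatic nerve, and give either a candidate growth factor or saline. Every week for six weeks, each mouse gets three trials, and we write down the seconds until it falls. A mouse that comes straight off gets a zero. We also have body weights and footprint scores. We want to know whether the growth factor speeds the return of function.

Think about who gets that zero. One mouse struggles and fails, while another simply lets go. Good training does not rule out the second.

Suppose a fraction p refuse regardless of ability, and real latencies have mean m and standard deviation s. Your observed mean becomes (1 − p)m, and your variance becomes (1 − p)s² + p(1 − p)m². If a quarter refuse in each group, you lose a quarter of the treatment difference and usually gain a lot of noise. Deleting all zeros is no cure, since the worst affected mice vanish too.

So record whether the mouse tried separately from how long it lasted, and fix your rules before testing. This injury spares the forelimbs, so define an attempt as grasping with the forepaws and working to stay on. Have a blinded operator judge that first, and film it.

A mouse that tries but cannot support itself scores zero. One that tries and later falls gets its time. If it fails to grasp, lets go without effort or jumps, rest it and retry up to twice. Check for pain or illness, and confirm that it grips a cage lid. If it still makes no attempt, code refusal and leave latency blank.

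Your sheet needs grasp, hindlimb stepping, outcome code, retries, latency, weight and footprint score. Average the attempted trials, true zeros included, and treat sessions without attempts as missing. Report refusals by group and week. Because refusal may itself reflect impairment, rerun with refusals as zeros and say whether the conclusion changes.

Review zeros from mice that walk well, and compare late declines with weight. Allow for refusal in your group sizes, and keep footprints primary until a pilot shows good participation.

This criterion is reasoned rather than validated, so have a second blinded rater check the films. It does not apply with impaired forelimbs, and it has not been shown to uncover a treatment effect.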